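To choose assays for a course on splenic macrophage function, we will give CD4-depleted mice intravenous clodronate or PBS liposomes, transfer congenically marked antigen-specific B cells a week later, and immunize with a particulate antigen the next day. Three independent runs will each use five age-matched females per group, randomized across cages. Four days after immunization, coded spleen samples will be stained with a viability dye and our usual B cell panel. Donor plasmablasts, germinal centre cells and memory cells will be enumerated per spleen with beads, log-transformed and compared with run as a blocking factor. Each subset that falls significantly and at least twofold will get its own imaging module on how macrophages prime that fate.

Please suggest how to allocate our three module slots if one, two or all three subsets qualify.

The number of qualifying subsets may say little about how many macrophage functions there are to teach. Plasmablasts, germinal centre cells and memory cells all descend from the same activated donor population. If macrophage loss reduces antigen capture, early expansion or donor survival, all three counts could fall together without any change in fate choice. A fourfold smaller response with identical proportions would then earn three modules on fate priming that the data never demonstrated. With a particulate antigen, I think such a shared effect is quite plausible.

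One or two hits could mislead in a similar way. Day four is early for germinal centre and memory cells, especially without CD4 help, so sparse populations might miss significance despite falling just as far as plasmablasts. How sparse they will be depends on the antigen, but a significant fall in one subset and a nonsignificant fall in another does not establish selectivity.

Direct clodronate toxicity to donor cells is less worrying, since they arrive a week later. Macrophage recovery should not erase the contrast either, because the marginal zone populations return slowly. Randomization, coding and blocking deal adequately with cage, observer and run effects, so the experiment itself can stand.

Before assigning slots, use the same flow files to compare total donor cells per spleen and each subset's share of them, and award a fate module only where a qualifying subset also loses share. If one does, give it one slot and use the others for antigen capture and early B cell activation. If two do, give each a slot and keep the third for antigen capture. If all three counts fall, apply the same test, and wherever proportions are roughly preserved, teach a single sequence across the three slots: particle capture, antigen handover to B cells, and early proliferation.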